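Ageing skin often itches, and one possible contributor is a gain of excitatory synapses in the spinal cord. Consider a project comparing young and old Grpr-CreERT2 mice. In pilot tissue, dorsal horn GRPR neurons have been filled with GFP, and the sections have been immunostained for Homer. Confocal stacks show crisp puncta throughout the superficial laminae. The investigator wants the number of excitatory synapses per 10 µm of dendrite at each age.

This count needs a genetic synaptic label. Many excitatory synapses on GRPR neurons have barely detectable Homer staining, although neighbouring synapses stain well and Homer1 mRNA is not reduced. Homer therefore gives too low a density, and the shortfall cannot be assumed equal across ages.

Co-inject the lumbar dorsal horn with AAV9-hSyn-flex-PSD95-tagRFP and AAV8-CAG-flex-GFP, using about 5 × 10⁹ and 2.6 × 10⁸ genome copies, respectively, per 300 nl. Give tamoxifen four to five days later, and perfuse with 4% formaldehyde around day 18. Immunostain 60 µm sections for GFP, leaving red for tagRFP, and collect stacks with a 63×/1.4 objective.

Trace only dendrites expressing both constructs, since some cells receive just one. Count tagRFP puncta in spines and shafts, divide by the traced length in micrometres, and multiply by ten. Most spines should contain a punctum.

The tag is not proven to reveal every synapse, and extra PSD95 can change synapse size and number. At each age, confirm that puncta face glutamatergic boutons and compare spine density with fill-only controls.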